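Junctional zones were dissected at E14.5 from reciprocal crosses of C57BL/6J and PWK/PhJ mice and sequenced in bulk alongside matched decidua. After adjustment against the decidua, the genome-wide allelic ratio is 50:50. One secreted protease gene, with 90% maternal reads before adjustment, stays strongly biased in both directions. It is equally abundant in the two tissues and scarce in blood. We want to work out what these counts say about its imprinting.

Calling this gene imprinted would assign to trophoblast transcripts that the mother's cells may have made.

Suppose maternal cells supply a fraction f of a biallelic gene's transcripts. Its maternal share is f + (1 − f)/2 = (1 + f)/2. One strain's share therefore differs between cross directions by f.

If c is overall contamination and R is expression in the adhering cells divided by that in the sample, then f = cR. The adjustment subtracts cr, where r is the corresponding ratio for bulk decidua. A false bias of c(R − r) remains.

For most genes, R is close to r, so the genome balances. However, the thin maternal layer touching invasive trophoblast follows it during dissection and is diluted in bulk decidua. For that layer's specialized genes, R greatly exceeds r. Taking c = 0.05, R = 16 and r = 1 gives 90% maternal reads and a corrected bias of 0.75 without any imprinting.

Locate the transcripts by in situ hybridization, then measure alleles in cultured trophoblast or cells of verified fetal genotype. Until then, report imprinting as unresolved.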